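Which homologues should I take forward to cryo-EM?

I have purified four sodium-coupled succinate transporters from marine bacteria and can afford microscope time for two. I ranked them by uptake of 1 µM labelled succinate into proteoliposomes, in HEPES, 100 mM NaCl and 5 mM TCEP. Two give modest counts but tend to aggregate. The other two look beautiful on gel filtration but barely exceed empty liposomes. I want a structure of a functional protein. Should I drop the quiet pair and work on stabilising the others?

Don't drop anything yet, because your ranking may reflect sensitivity to TCEP. It has three carboxylates on flexible arms, and a succinate site may accept two while the rest points into solvent. You have a 5,000-fold excess over substrate, which can leave a healthy transporter at background. Any millimolar additive sharing the substrate's binding groups counts as an inhibitor until tested.

Reassay all four homologues with no reductant, 0.5 mM TCEP, 5 mM TCEP and 5 mM β-mercaptoethanol. Match sodium and potassium, include empty liposomes throughout, and measure the final pH, since TCEP hydrochloride is acidic. Low TCEP and mercaptoethanol will probably spare activity, but the evidence is limited to one transporter, so check each protein.

If only high TCEP suppresses uptake, rank the initial rates again in a buffer that performs like the additive-free control. Your well-behaved pair may be the best candidates. Keep millimolar TCEP out of the grid buffer too, since it could occupy the site where you hope to see succinate.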